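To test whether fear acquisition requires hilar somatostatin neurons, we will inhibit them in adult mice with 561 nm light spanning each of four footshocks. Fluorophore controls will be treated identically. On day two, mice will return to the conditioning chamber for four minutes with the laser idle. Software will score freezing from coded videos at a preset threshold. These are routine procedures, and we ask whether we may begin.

Observer bias is a common complaint about freezing data, but coded, automated scoring takes care of it.

I am more interested in the mismatch between the two days. When a system stores information in an unusual state, it may need to be back in that state to read it out. Failure to read then looks just like failure to store.

Here the unusual state is disinhibition, which probably biases which granule cells enter the memory. With the interneurons working again, the chamber may activate those cells poorly, and you could report blocked acquisition in mice that had learned.

Low freezing with the laser idle cannot carry that claim, because inhibiting the same neurons again can uncover the fear. The evidence across labs is mixed, so build in a check before starting.

On day two, precede your test with shock-free sessions of two minutes off, three minutes on and two minutes off, keeping the training fibers, wavelength and power. Give each mouse one in a distinctly novel chamber and one in the conditioning chamber, with half starting in each. You need both because somatostatin silencing can evoke freezing somewhere new, whereas other manipulations may restore it only where training occurred.

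Compare each mouse's increase over the first off period with the fluorophore group's. Add opsin mice shocked without light to exclude a direct effect on behavior. If freezing rises and falls with the light only after pairing, conclude that a fear association was stored.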